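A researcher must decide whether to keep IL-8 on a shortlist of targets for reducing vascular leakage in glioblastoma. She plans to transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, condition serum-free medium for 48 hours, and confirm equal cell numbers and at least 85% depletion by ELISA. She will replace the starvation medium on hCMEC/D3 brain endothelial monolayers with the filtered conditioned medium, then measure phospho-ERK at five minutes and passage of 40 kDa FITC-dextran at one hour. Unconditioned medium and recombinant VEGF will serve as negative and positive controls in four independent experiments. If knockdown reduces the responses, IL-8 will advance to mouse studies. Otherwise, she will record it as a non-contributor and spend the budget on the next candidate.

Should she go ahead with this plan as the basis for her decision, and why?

An 85% knockdown sounds decisive, but endothelial cells respond to the concentration of IL-8 left in the medium. U87 cells secrete it abundantly, and here it accumulates for 48 hours. Suppose the control medium reached 50 ng/mL. A successful knockdown could leave 7.5 ng/mL, or roughly one nanomolar, which is still enough to engage its receptors. A threshold that serves well for many intracellular proteins can therefore leave a potent secreted ligand active.

Now consider what else accumulates. U87 cells also release plenty of VEGF, which both activates ERK and loosens endothelial junctions. Undiluted medium could push both readouts to their ceiling, so that removing a real contributor changes nothing. Recombinant VEGF shows that the cells can respond, but does not show that the assay can detect the loss of one stimulus among several. Four experiments would simply reproduce the same ceiling.

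Other worries are better covered. Three independent siRNAs make an off-target explanation unlikely, and equal cell numbers exclude a weaker medium caused by fewer cells. Replacing medium can itself activate ERK within five minutes, but the unconditioned control receives the same disturbance. Although hCMEC/D3 monolayers are leakier than real brain vessels, 40 kDa dextran is a reasonably large tracer, and the VEGF control will reveal whether an increase is measurable.

The two possible outcomes thus carry different weight. Reduced leakage with all three siRNAs would be good grounds for advancing IL-8. An unchanged response could mean that IL-8 is irrelevant, that enough remained to act, or that other factors masked its loss. We cannot know beforehand whether the assay will saturate, but we can be quite sure that this design would not distinguish those explanations.

She should therefore revise the plan before letting it decide. She should first dilute the control conditioned medium to find a concentration giving a clear but submaximal leak, then compare the knockdowns at that dilution. She should also include an arm with an IL-8 neutralizing antibody, dosed to cover the concentration measured by ELISA. If leakage falls, IL-8 advances. If neither treatment reduces it, she can reasonably move on, recording that no contribution was detected in this model.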